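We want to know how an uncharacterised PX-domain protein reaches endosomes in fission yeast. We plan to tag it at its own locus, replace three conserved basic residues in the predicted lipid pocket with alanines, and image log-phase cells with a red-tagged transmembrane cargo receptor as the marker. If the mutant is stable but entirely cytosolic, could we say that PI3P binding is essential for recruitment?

You would be changing several residues at once and knowing their purpose only from a prediction. A small domain can support several activities with the same parts. When an alteration takes out two, the one that you had in mind inherits the entire phenotype.

The enzyme ThsA shows how unreliable a pocket's label can be. Mutations meant merely to stop it sensing its signal can activate it in leaves, possibly because they also destroy a restraint.

In your case, the extra casualty could be a protein contact, perhaps with the marker itself, and you would overrate PI3P. That is only a suspicion for your protein, but it happens in the PX domain of TKS5. Within its standard double mutant, R42A removes detectable lipid binding with little effect on endosomal recruitment or association with the membrane protein MT1-MMP. R93A abolishes those two while largely sparing lipid binding.

Make your three substitutions individually. Assay each for lipid binding and co-immunoprecipitation with candidate partners, including the receptor, using both full-length protein and the isolated domain. Look for mutants that lose just one activity, and quantify their endosomal intensity. Also deplete PI3P acutely, if you can, while imaging wild type. Call the lipid essential only if depletion and a mutation that preserves partner association both abolish recruitment.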